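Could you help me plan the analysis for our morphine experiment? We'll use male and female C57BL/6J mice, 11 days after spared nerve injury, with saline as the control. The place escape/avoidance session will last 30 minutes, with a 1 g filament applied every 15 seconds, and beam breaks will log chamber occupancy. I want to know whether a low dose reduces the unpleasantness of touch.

Confirm that saline mice of each sex move toward the light before you test morphine in that sex. With your protocol, males rise by roughly 15 percentage points, but females can show no detectable increase. Merging them could wash out a real benefit.

Graph individual percent time in light across six five-minute periods, check the opening values, and score each mouse as last period minus first. A sex qualifies when the confidence interval for its mean saline score is entirely positive.

Why the curves differ is unsettled. The filament might be too mild to overcome the females' liking for darkness, though that idea is untested. Early exploration could instead obscure their avoidance, and the male increase could be habituation alone. The saline check can't separate these accounts, and you should run it whichever is true. They do affect what you can claim, so add unstimulated injured mice of each sex before saying that either does or doesn't avoid touch.

In each qualifying sex, estimate the morphine-minus-saline score with a confidence interval. For a sex that falls short, publish the trajectories and call morphine's effect inconclusive.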